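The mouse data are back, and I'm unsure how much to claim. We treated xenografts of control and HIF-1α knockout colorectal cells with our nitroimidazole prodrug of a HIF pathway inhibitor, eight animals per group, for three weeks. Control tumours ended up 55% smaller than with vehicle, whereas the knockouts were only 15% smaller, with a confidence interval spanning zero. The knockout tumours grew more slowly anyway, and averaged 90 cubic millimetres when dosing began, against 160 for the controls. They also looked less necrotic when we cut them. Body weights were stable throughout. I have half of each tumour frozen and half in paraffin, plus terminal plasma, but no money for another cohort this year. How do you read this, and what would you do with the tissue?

You can claim that the prodrug inhibited control tumour growth without weight loss, but not yet that it acts through HIF-1α. A nitroimidazole needs hypoxia to release its payload, and your knockouts were smaller and less necrotic, so they may simply have activated less drug. HIF-1α loss can itself alter oxygenation and reductase expression, too. Slower growth also leaves less room to show an effect, and an interval spanning zero doesn't establish resistance.

I'd do the following, in this order:

- Reanalyse log tumour volumes with a mixed model, accounting for starting size, and test whether the treatment effect on growth rate differs by genotype. Check whether the smallest controls responded, although the size overlap may be thin.

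- Measure intact prodrug and released inhibitor by LC-MS/MS in frozen tumour and plasma. This is the best use of any remaining money. Check the interval between last dose and harvest, and pilot two treated controls first, since the drug may have cleared.

- Score necrosis on whole H&E sections, then stain for CD31, Ki-67 and cleaved caspase-3. Pimonidazole staining only works if it was injected before harvest, and CA9 and GLUT1 can't compare hypoxia between genotypes because they depend on HIF-1.

- Measure CA9, GLUT1 and VEGFA with human-specific qPCR in treated versus vehicle control tumours, as evidence of pathway inhibition. Pulverise each frozen half cold and split the powder, so that drug and RNA measurements sample the same tissue.

If released inhibitor is similar in both genotypes and HIF targets fall in treated controls, HIF-1α dependence becomes a reasonable interpretation. If it is lower in the knockouts, this experiment can't separate activation from target dependence.

Either way, test the free inhibitor and prodrug on both lines in culture, in air and at 0.1% oxygen, which separates the two cheaply. For now, I'd write that "the prodrug inhibited control xenografts, with a smaller apparent effect in knockouts, which differed in starting size and growth rate."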